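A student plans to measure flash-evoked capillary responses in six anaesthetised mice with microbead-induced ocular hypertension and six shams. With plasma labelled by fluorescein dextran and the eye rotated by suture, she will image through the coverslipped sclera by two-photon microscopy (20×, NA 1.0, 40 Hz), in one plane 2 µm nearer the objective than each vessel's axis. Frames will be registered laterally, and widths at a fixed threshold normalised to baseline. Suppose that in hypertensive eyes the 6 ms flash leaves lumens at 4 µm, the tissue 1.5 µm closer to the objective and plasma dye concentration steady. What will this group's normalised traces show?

Let's draw the capillary end on, as a circle of radius 2 µm. Our plane lies 2 µm above its axis, so at baseline it just grazes the top of the lumen. After the flash, the tissue rises 1.5 µm, leaving the plane only 0.5 µm from the axis. The chord there is 2 × √(4 − 0.25), or about 3.9 µm. We have gone from a grazing section to nearly the full width without any change in the vessel.

Could axial blur hide such a small movement? The optical section would have to be much thicker than the vessel, whereas at NA 1.0 through sclera we might expect roughly 2 to 4 µm. Blur gives us a measurable baseline width, but about half the focal volume initially lies outside the plasma. After the shift, most lies inside, so the vessel brightens and more pixels cross our fixed threshold, even with steady dye concentration.

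Lateral registration cannot correct depth, and normalising to a narrow baseline magnifies the effect. Shams would not cancel it unless they moved in the same way.

The hypertensive traces will therefore rise above baseline, showing a false flash-evoked dilation for as long as the tissue stays displaced. Roughly, we expect tens of percent, and possibly more with a high threshold, although the true diameter ratio is 1.0. She should collect rapid, shallow stacks, register them in depth and measure width at half maximum through the vessel's axis.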